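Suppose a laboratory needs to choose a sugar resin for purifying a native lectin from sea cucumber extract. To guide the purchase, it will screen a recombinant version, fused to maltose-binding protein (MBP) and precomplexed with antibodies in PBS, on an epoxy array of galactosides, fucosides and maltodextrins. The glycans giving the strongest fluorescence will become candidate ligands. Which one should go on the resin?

The native lectin has no tag, so the choice must rest on binding by the lectin alone. As rough bookkeeping for each spot:

Signal ≈ background + lectin-mediated binding + MBP-mediated binding.

Ranking by brightness is therefore useful only when the last term is negligible. With 10 mM maltose, that term survives on maltotriose and longer maltodextrins. The laboratory could then buy a resin that captures the recombinant fusion and lets the native lectin flow through.

Maltotriose takes the term below visibility. It follows that binding should be done in 10 mM maltotriose, with competitor in the washes too, where 1 mM is one unoptimized option.

To observe the tag term separately, remove the lectin term by running MBP alone at equal molarity with the same antibodies. Its maltodextrin spots should appear without maltotriose and disappear with it. Discard any that persist.

The competitor could also reduce the lectin term for α-glucans, so judge those as resin candidates using MBP-free lectin without competitor. For the rest, retain glycans positive in every replicate and negative in the blocked control, and choose the strongest for a trial column.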